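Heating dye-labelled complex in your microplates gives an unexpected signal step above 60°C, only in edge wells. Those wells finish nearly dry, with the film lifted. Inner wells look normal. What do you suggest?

The seal is failing at the edges and those wells are evaporating. Drying concentrates the dye, protein and salt, and the lifting film changes the optics, so treat the step as an artefact. Discard those wells, and keep the inner ones if their volumes held.

For the next run, use an optical film rated above your top temperature and matched to the plate. Apply it to clean, dry rims, press firmly with an applicator, especially around the perimeter, and spin the plate briefly. Heat sealing is better still if it's available. If the instrument has a heated lid, check that it's on (about 105°C on a qPCR machine) and pressing evenly, with a compression pad if the model calls for one.

Set the failed plate on a flat bench too. If it rocks, warping probably pulled the film off, so switch to a rigid-framed PCR plate that fits the instrument.

Before using more protein, run the same ramp with dye in buffer across the plate. Matching edge and centre traces, with no lost volume, confirm the fix. If you need data today, put samples in the inner wells and fill the outer ring with buffer. Should the edges still dry out, end the ramp sooner or overlay with mineral oil, first checking that it doesn't alter your melting curve.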